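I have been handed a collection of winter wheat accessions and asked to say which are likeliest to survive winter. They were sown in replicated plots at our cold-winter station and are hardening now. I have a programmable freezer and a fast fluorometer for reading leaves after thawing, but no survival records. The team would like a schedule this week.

My instinct is to cut leaves in December, while they look perfect. But freshly hardened leaves predict survival weakly, so the date is my biggest decision. I will wait through weeks of natural frost and pick undamaged leaves in late winter, before growth resumes. Thylakoids may need that exposure to reflect the plant's tolerance, although this is unproven.

I need ten leaves per accession, bagged with ice, cooled slowly to −18 °C, held four hours, slowly thawed and dark-adapted. From Fo, Fm and the readings at 300 µs and 2 ms, I get φPo = 1 − Fo/Fm, VJ = (F2ms − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo).

I will favor high trapping (φPo × Fo), electron transport (trapping × (1 − VJ)) and reaction-center density (φPo × VJ/Mo, times Fo or Fm).

How can I judge the run without survival records? Across accession means, every indicator should correlate negatively with dissipation, which is Fo minus trapping. If the signs are positive or mixed, I will resample later. That check was devised in hindsight, so my finalists also get regrowth tests.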